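# Block stray antibody while loading secreting cells, even on ice

When secreting cells are loaded in bulk into open compartments already coated with capture antibody, cells that don't secrete the target can acquire false signal, even in the cold. With cultured human B cells loaded on ice into nanovials (tiny hydrogel cups that hold cells and capture their secretions), nanovials holding IgM-positive cells, which should not secrete IgG, pick up IgG signal. Adding soluble anti-IgG during loading reduces it. Chilling alone therefore does not ensure that the signal reflects IgG secreted by a nanovial's own cell.

During loading, all cells and nanovials share the same liquid. Capture antibody binds IgG regardless of which cell released it, and ordinary washes do not strip it off. The likely source of the false signal is stray IgG from other cells, whether released on ice or carried over from culture, although cross-reactive binding could also explain it.

Add the blocker before the cells meet the nanovials. Remove it before warming, when it could compete for the secretion you want to measure. These conditions work:

1. Suspend 244,000 cells in 50 µL and add 5 µL of soluble anti-IgG to reach 25 µg/mL.
2. Without washing, mix the cells on ice with about 1.4 nanovials per cell. Add 1 mL of biotin-free medium and leave undisturbed on ice for one hour.
3. Collect the nanovials on a strainer and rinse twice with 1 mL of wash buffer to remove free cells and blocker.
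4. Recover the nanovials into warm, blocker-free medium, rotate for 30 minutes at 37 °C, then stain on ice.

Thirty minutes is a workable capture time for distinguishing IgG secretors from non-secretors. Longer capture appears to reduce dynamic range for these cells. This is not a general limit, as interferon-gamma from T cells can be collected for three hours.

No blocker is needed when nanovials only carry cells and secretion isn't being measured. The benefit of blocking isn't established for freshly isolated or thawed plasma cells, other secreted proteins or other loading densities. In those settings, split one batch containing known non-secretors and load it with and without a blocker against your target. Look for lower signal on the non-secretors while the bright population stays bright.

For IgG secretion by cultured human B cells, add the blocker by default, wash it out before warming, and capture for about 30 minutes. Expect reduced background rather than none, and judge IgG secretion against the IgM- or IgA-positive cells in the same sample.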